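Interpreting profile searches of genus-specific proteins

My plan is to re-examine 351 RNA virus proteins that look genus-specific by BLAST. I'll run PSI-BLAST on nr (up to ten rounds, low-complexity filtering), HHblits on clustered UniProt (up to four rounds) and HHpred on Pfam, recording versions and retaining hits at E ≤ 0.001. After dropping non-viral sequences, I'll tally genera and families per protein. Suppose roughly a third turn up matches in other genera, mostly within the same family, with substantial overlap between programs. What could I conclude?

Profile search statistics work best for globular proteins of ordinary composition, and iteration assumes that early inclusions are true relatives. Many viral proteins fit, but some are disordered, coiled-coil or membrane-rich, and these can attract unrelated sequences that later rounds reinforce. Your filtering reduces this risk without removing it, and the programs can share such errors.

Could that explain roughly 117 proteins? At E ≤ 0.001, 351 queries would nominally yield about 0.35 chance hits per search pass, or roughly five across all rounds and programs. Miscalibration could add some, but it would need to be severe to change the picture. More tellingly, spurious matches should scatter across the database, whereas yours mostly land in the query's own family, a tiny fraction of it. That is where real, rapidly diverging homologs should be.

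You can conclude that roughly a third of these apparently genus-specific proteins have detectable homologs in other genera, so BLAST substantially overstates their taxonomic restriction. Inspect the few cross-family matches individually, especially those that appear late or cover only biased regions, and check for matches that come from neighbouring polyprotein domains. The remaining two thirds have no detected relatives, which does not establish that they arose de novo.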